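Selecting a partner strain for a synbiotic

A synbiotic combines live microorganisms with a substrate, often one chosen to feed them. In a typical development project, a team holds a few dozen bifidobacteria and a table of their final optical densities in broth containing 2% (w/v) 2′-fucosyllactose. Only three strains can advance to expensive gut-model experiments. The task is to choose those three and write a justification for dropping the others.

The shortlist should rest on how each candidate's yield varies with substrate supply. Taking the top three entries assumes that 2% brings out the best in every strain. However, yield may rise to a maximum at a much lower concentration and then decline. The loss at 2% can approach half, enough to eliminate a good candidate with perfectly repeatable data.

Begin with a known utilizer and several candidates. Grow them at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, changing neither inoculum nor medium strength, alongside lactose and no-sugar controls. Collect full curves in biological triplicate over about 72 hours, as an early plateau may give way to further growth.

Next, graph blank-corrected final OD against concentration. Rescreen the panel near the maximum and at one other level, since strains need not share an optimum. For this sugar, 0.6–0.8% is a sensible first guess, but the graph should decide. Going too low leaves cultures short of substrate.

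Before dropping any strain as weak or moderate, give it the full series and confirm its peak in an independent experiment. Then calculate:

Shortfall = 1 − (OD at the screening concentration / peak OD).

Choose the three strains using the confirmed yields, paying attention to the concentrations planned for the gut model. The justification should list screening and peak ODs, their concentrations and any altered grades.

Acid production should not be assumed to explain a poor result, because a simple acid ceiling gives a flat yield as sugar increases. Nor can metabolite assays replace the series: 1,2-propanediol may barely change while biomass differs greatly. Investigate a downturn through initial and final pH, leftover sugar, a matching lactose series and a second substrate source.

The decline has little documentation across strains and media, and its cause is unknown. No fixed multiplier can therefore repair the original table.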